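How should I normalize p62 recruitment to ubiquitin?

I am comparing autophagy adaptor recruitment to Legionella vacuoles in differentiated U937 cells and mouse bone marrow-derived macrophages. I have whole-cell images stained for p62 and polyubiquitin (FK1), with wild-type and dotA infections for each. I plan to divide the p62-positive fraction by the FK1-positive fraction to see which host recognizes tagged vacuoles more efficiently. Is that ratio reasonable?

Best answer: Validate your denominator before dividing. Cytosolic polyubiquitin also binds FK1, and any rings lost against it will inflate that host's apparent efficiency.

Your existing images may be fine. Expect somewhere around 55–80% of wild-type vacuoles to be positive in intact cells of these types. Some labs encounter masking in U937 and others don't, so inspect yours at equal, unsaturated settings. A secondary-only slide won't reveal this background. If wild-type and dotA are easy to tell apart in both hosts, calculate your ratio for each replicate.

Only if bright cytosol hides the wild-type rings do you need a new preparation. Gently disrupt both cell types in chilled, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors, watching breakage under the microscope. Spin out nuclei and unbroken cells, then spin the postnuclear supernatant onto coated coverslips. Fix and stain for both targets plus a vacuole membrane marker. Read 100 or more vacuoles per replicate, with dotA setting the FK1 threshold.

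Check that dotA remains negative and mouse values match their intact values. Use the new counts, since masking supplies no correction factor for old ones.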